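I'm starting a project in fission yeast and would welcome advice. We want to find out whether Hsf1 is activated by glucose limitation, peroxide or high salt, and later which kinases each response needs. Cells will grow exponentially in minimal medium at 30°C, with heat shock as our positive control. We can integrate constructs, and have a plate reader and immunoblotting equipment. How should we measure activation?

Whatever you choose, you will be inferring a regulator's activity from something downstream, under conditions unlike your positive control. Its targets need not rise together. Separate stresses probably engage it in separate ways, so a target that answers loudly to one may say little about the next.

If you picked a construct for its heat response alone, you could wrongly call salt or glucose limitation inactive and never look for its kinases. Making a second construct confirm every hit could shorten the list further.

This can happen in budding yeast. A synthetic heat shock element (HSE) driving lacZ can reveal peroxide while largely missing glucose starvation, and tagged Hsp26 and Btn2 can reveal starvation while largely missing peroxide, although heat induces them all. Reports vary between labs, and I can't tell you which gaps, if any, your species will have.

To find out, build both types in separate strains: an HSE-lacZ, and GFP fusions to two native Hsf1 targets at their own loci. Measure enzyme activity per milligram of protein, and blot the fusions against actin. Try each strain with each stress over several doses and times, handling mocks identically, and tabulate fold induction. Count a reproducible response from any strain as a candidate. Since native promoters also answer to other factors, mutate the HSEs in the responding promoter to test dependence on Hsf1. Then score your kinase mutants, stress by stress, with the reporter that qualified in wild type.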